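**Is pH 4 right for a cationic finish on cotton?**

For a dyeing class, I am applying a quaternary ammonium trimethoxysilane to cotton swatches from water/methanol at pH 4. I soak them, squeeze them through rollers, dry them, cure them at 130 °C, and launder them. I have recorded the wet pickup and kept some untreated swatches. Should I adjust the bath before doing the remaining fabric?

**Best answer:** You can stay at pH 4. That acidity causes trouble when cellulose is washed ahead of curing, since the silane can rinse away, probably while still uncondensed. Nanofibrils processed that way benefit from a day near pH 8, at the price of some clumping.

Your cotton reaches the oven before the laundry, so the silane it picks up is present when heat fixes it. Carry on as usual, and confirm the finish by checking that a laundered swatch holds more anionic dye than an untreated one.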